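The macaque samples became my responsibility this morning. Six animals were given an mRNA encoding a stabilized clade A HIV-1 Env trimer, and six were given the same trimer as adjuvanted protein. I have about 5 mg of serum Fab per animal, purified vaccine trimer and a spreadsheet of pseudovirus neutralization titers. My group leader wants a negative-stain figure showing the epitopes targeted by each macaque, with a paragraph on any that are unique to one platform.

Calling an epitope unique means trusting the other group's negatives. The vaccine trimer alone cannot support that, even if all six animals agree. It can miss antibodies, especially at conserved gp41 sites, that become visible on a related trimer. Perhaps strain-specific binders fall away, or fewer trimers disassemble. Neither explanation is proven, and the evidence is too thin to predict a miss rate. My essential decision is therefore to map all twelve animals on two probes.

1. I will find a stable, native-like trimer that neither group received, favoring one that conserves the fusion peptide and gp41 glycan sites and binds these sera in ELISA. Around 85% amino acid similarity is reasonable, though the best distance is unknown.
2. I will split each Fab sample and incubate 0.5–1 mg overnight with 15 µg of each trimer separately, using the same Fab amount throughout. All twenty-four complexes will go through size exclusion and be imaged to similar particle counts.
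3. I will log epitopes and disassembly for every animal and probe. The union is that animal's minimum repertoire. I need the vaccine trimer too, since the other may miss apex and other gp120 antibodies.
4. I will compare mRNA with protein on each probe and on the union. A difference that vanishes on the second probe may reflect dominance or detectability, so I will not call it a failure to elicit antibodies.
5. Where the spreadsheet shows neutralization of another strain, I will also map on that strain's trimer and request mutant pseudovirus checks of the assignments. The map may still show only base antibodies.
6. I will test important negatives by competition or epitope-mutant binding, and repeat matched complexes to gauge sampling variation. If the second probe adds sites, I will consider a third.

The legend will define empty cells as "not detected with these probes."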